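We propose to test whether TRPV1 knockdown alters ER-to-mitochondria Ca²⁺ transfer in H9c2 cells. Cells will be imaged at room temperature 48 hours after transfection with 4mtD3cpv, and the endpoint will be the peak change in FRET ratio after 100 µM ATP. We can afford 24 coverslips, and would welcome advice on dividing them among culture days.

Review. Uneven sensor expression is the obvious objection, but a ratio largely cancels it.

Replication helps only if the event is big enough to move the detector, since a weak input that is cleared as it arrives can go unseen on every repeat. That happens when resiniferatoxin, even at 10 µM, opens a slow leak through ER TRPV1. The slight matrix rise, which turns into a fall by 30 minutes, calls for mito-R-GECO1, probably in part because 4mtD3cpv binds too weakly.

Although this proposal concerns TRPV1, its stimulus is ATP. That produces a rapid discharge through IP₃ receptors, and a matrix transient that 4mtD3cpv reports in these cells. Keep the sensor. Use six independent culture days, each with two knockdown and two control coverslips in random order, and compare the daily means as pairs.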